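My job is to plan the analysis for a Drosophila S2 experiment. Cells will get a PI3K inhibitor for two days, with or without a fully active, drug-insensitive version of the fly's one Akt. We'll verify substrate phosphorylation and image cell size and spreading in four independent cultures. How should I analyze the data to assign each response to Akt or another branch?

Sorting outputs by a single rescue can go wrong when a treatment silences several related kinases. The unreplaced relatives may have their own jobs, which then appear to lie outside the family. That needs at least one relative left inhibited, and flies have no second Akt. This construct restores the whole family.

I'll use the ordinary analysis, with culture as the replicate, and estimate how much of each drug effect the construct reverses, with confidence intervals. Clear reversal supports an Akt route. A tight estimate near zero, with Akt signaling restored, points to another branch, and a wide interval stays undecided.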